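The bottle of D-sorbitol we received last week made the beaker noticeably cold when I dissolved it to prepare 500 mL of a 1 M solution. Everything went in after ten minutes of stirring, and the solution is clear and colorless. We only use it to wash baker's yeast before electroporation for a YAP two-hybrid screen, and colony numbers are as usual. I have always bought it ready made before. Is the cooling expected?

Yes, that is expected. Sorbitol absorbs heat as it dissolves, and the roughly 91 g in your 500 mL is enough to cool the solution by several degrees. You never noticed with the ready-made solution because it was already dissolved.

A clear solution and normal colony numbers mean you can carry on using it. For future batches, let it return to room temperature before making up the final volume, then filter sterilize or autoclave it and store it at 4 °C, ready for your cold washes.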